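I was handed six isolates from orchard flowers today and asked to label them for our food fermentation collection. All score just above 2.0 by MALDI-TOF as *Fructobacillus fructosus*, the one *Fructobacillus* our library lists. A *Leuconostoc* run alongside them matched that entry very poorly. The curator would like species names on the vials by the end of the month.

With one entry, I can justify only "*Fructobacillus* sp." A sister species could share enough peaks to pass, with nothing there to outscore the familiar name. The *Leuconostoc* is too distant to test that.

I'll keep *F. fructosus* as presumptive, get genomes and calculate average nucleotide identity both ways against type strains, naming only matches that reach 95–96%.

The evidence for this error is slim and differs between labs, so it may not apply here. I'll check by running a verified strain of the nearest species against our library.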